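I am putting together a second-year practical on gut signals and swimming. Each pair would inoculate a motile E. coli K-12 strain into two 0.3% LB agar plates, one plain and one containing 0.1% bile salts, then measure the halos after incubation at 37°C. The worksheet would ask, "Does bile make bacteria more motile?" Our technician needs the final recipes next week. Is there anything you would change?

Two plates with equal agar need not be equally firm. As little as 0.1% bile salts can soften your medium and enlarge the halos, so students could be comparing plates that differ in both bile and firmness. A ruler cannot tell them which difference matters.

Ask the technician to pour both recipes now, leave them sterile and warm them to 37°C. Set identical small beads on each, and measure the depth reached after a fixed interval. Equal depths mean that two plates per pair will do.

If the bile plate gives way more, try raising its agar in small increments until the beads behave as they do on the plain plate. Each pair then gets three plates: plain, original bile and adjusted bile. Do not tune the recipe until the halos look alike, as that removes the very thing the class is measuring.

A claim about motility also needs growth rates and broth videos of speed and motile fraction, with and without bile. Unless the timetable allows those, change the question to "Does bile change spreading?"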